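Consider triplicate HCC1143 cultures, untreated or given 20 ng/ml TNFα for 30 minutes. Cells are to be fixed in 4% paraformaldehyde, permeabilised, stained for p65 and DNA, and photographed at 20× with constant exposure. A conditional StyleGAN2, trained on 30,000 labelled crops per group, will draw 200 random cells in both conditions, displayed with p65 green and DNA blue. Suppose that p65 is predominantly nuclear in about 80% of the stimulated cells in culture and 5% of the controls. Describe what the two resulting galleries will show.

In resting cells, IκB holds p65 in the cytoplasm. TNFα triggers IκB degradation, and at 30 minutes nuclear accumulation is around its peak. Paraformaldehyde preserves that distribution, a 20× objective easily separates nucleus from cytoplasm, and constant exposure keeps the groups comparable. The training set will therefore contain roughly 24,000 cells with nuclear p65 under the stimulated label and 1,500 under the control label.

Could the network draw convincing cells while misrepresenting this difference? Generators can drop rare phenotypes or distort faint ones, particularly when data are scarce. Here, however, the signal moves across a region the size of the nucleus, and even the least common class has over a thousand examples. The discriminator also sees the condition label, so a generator that routinely left stimulated nuclei empty, or filled every one of them, would be easy to distinguish from the real data and would be pushed back towards the true mixture. The proportions may drift by several percentage points, and drawing only 200 cells adds sampling noise of roughly two to three points. Neither comes close to erasing or transforming a 75-point gap.

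The galleries will therefore show clear nuclear translocation. In the untreated gallery, nearly all cells will have green cytoplasm around a blue nucleus, with only about 10 of the 200 showing predominantly nuclear p65. In the TNFα gallery, roughly 160 of the 200 will have dimmer cytoplasm and a bright cyan or blue-green nucleus where the two signals overlap, while the remaining 40 or so will show partial translocation or resemble the controls.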